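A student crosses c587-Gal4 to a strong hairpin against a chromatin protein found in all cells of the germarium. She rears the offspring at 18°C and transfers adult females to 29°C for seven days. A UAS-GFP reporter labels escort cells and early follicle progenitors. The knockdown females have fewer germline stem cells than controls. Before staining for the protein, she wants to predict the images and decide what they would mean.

Question 1. Where should staining fall?

Expect loss in escort, early follicle and cap cells, despite cool rearing. Gal4 activity too weak for visible GFP can probably still drive silencing.

Question 2. How should she check?

She should identify cap cells independently of Gal4 and divide their background-subtracted intensity by that of identically treated control cap cells. Existing evidence is limited and supplies no expected percentage.

Question 3. Can she blame escort cells alone?

No. If cap cells are also depleted, either population or both could cause the stem cell loss.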